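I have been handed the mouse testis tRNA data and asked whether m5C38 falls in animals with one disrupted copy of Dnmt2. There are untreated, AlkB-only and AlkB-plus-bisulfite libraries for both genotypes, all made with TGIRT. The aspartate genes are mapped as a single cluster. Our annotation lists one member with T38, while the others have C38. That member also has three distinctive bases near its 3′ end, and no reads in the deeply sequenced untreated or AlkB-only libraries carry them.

The T38 entry makes me pause. When a cluster mixes C and U transcripts, a modified U can read as C after TGIRT and be counted as methylation. The main suspect is acp3U around position 20, which AlkB leaves intact. But that requires the U-encoding gene to contribute RNA.

This one contributes none that I can detect in either genotype. Its absence rests on three bases away from position 38, so miscalls at 38 cannot be hiding it. Every expressed member therefore encodes C. In retention ≈ f·m + (1−f)·e, the share of C-encoding transcripts, f, is effectively 1. The uridine miscall term vanishes, leaving m, the conversion-resistant fraction. I have no dilution to correct either, since a silent gene adds no reads.

I will do the ordinary analysis. First I will check that surrounding cytosines converted properly. Then I will calculate C/(C+T) at 38 for each mouse and compare genotypes with animals as replicates. Position 38 is the established Dnmt2 target, so I can report the values as m5C.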